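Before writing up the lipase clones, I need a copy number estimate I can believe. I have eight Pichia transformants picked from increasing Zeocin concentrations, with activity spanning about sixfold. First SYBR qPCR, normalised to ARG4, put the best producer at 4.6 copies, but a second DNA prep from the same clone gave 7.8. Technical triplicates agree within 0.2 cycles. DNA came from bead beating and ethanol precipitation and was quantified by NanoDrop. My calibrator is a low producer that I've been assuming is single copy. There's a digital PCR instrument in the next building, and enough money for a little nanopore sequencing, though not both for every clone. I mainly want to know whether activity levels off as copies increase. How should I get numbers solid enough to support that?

I'd run digital PCR on all eight clones, using two independent DNA preps each. It counts the lipase gene directly against a reference, so you no longer depend on an unverified calibrator. Your tight triplicates only show good pipetting. The gap between 4.6 and 7.8 is about 0.8 cycles, which inhibitors or unequal amplification efficiencies could easily produce.

First streak each clone to single colonies, since primary transformants can be mixed and tandem arrays can lose copies. Take DNA from the cultures you assay for activity, using enzymatic lysis, RNase and column cleanup. Quantify it by Qubit, because NanoDrop also counts RNA. Then digest with an enzyme that cuts once per vector copy, outside both amplicons. This matters because linked copies share a partition and are counted as one.

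Duplex the lipase assay with ARG4, and check a second single-copy gene such as ACT1 on a few samples. One nanogram is about 100,000 genomes, so start near 20 to 50 pg per reaction and adjust to keep both targets in range. Include the untransformed host and a water control. Preps should agree within about 10%, and your calibrator should read close to one if it really is single copy.

Keep nanopore for the best producer and any clone that still disagrees. With gently extracted DNA and 30 to 50-fold coverage, you get an independent depth estimate and the integration site. If digital PCR falls through, repeat the qPCR on clean DNA against a linearised plasmid carrying both amplicons.

For the plateau, measure activity per unit biomass in three independent cultures per clone, within the assay's linear range. Plot it against copy number with errors on both, and compare linear and saturating fits. You need about three clones with clearly different high copy numbers and similar activity, so screen more if the bend rests on one. Even if your calibrator proves to have two copies, that alone only rescales the axis.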